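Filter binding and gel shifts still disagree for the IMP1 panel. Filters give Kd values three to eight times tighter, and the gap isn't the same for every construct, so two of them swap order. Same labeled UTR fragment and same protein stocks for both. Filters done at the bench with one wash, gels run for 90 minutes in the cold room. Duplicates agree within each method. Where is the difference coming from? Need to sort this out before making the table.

My best bet is that complexes are dissociating during the 90 minute gel run. A filter wash takes seconds, so the gel loses more complex, especially for constructs with faster off-rates. That would explain both the weaker Kd values and the swap.

I'd check these in order:

1. Look for dissociation in your existing scans, as a smear between bound and free RNA. Refit using loss of free probe, counting the smear as bound. If the gap narrows, you have your likely cause. Next time, load onto a running 5% gel in cold 0.5x TBE and stop after 30 to 40 minutes.
2. The reactions may be reaching different equilibria, since temperature and salt can affect each construct differently. Match the buffer, competitor and incubation temperature, particularly any tRNA or heparin used only for gels. Compare 30 minute and 2 hour incubations to confirm equilibration.
3. The filters may be biased. One wash can leave background, aggregates can trap RNA, and constructs can be retained unequally. Spin the stocks, subtract a no-protein blank, fit each plateau separately, and try an unrelated RNA. Compare one and three washes, remembering that washing also strips real complexes.

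The quickest test is to make one titration for each of the two constructs that swap, equilibrate in the cold room, and split it between cold filters and gels run for 30 and 90 minutes. Keep the RNA well below the tightest Kd. If the apparent Kd rises with run time, the gel is responsible. If all three now agree, it was the reaction conditions. If the gels agree but the filters stay tighter, suspect filter artifacts or loss as complexes enter the gel.

For the table, use the filter values if their controls pass, and list the gel values separately as apparent Kd. If the swap persists, settle it in solution by fluorescence anisotropy, or leave that pair unranked.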